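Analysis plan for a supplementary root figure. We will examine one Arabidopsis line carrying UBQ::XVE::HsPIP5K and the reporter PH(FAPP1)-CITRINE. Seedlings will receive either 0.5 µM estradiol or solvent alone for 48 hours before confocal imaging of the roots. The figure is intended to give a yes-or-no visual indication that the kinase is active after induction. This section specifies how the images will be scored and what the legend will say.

Imaging gives a misleading answer in this system when the reporter is PH(PLC)-CITRINE, the sensor for the kinase's product. That sensor remains cytosolic in induced roots despite a massive conversion of PtdInsP to PtdInsP2 in the seedlings. Our reporter binds the substrate, PtdIns4P, and it does respond. PH(FAPP1)-CITRINE sits mainly at the plasma membrane in mock-treated roots and loses that localization at the dose and time we will use. Since we want only a qualitative indication in a single line, ordinary imaging meets the need.

We will photograph the same root zone in both groups with identical acquisition settings. File names will be coded, and a scorer unaware of treatment will record whether each root has a distinct fluorescent plasma membrane outline. Loss of the outline in induced roots, with retention in mock roots, will count as a sign of kinase activity.

The legend will describe the change in PtdIns4P sensor localization without assigning a size to the lipid change. We will proceed with the imaging as designed and present representative pairs.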